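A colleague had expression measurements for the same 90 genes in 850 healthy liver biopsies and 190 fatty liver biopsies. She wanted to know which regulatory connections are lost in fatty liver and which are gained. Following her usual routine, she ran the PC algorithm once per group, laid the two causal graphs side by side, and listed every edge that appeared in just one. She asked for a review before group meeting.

The list of losses will include weak shared edges that 190 biopsies cannot reveal. Trimming the healthy group would usually sacrifice more real signal than the correction is worth. Instead, refit on many resamples and record each edge's frequency, handling the two questions separately.

For losses, bootstrap both groups at their full sizes and rank by healthy frequency minus fatty frequency. Some shared edges may still rank highly.

For gains, repeatedly draw 190 healthy biopsies without replacement and subtract their frequency from the fatty bootstrap frequency. Matching here costs the fatty group no power.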